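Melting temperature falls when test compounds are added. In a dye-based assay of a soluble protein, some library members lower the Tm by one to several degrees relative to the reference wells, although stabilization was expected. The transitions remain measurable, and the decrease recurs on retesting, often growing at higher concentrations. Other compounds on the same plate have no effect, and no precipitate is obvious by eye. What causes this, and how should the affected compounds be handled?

These compounds probably bind the unfolded or partly unfolded protein more strongly than the native state, often nonspecifically. Work through the possibilities in this order:

1. For hydrophobic binding or colloidal aggregation, check light scattering and retest after centrifugation. Drop aggregators. Soluble, detergent-like compounds can also shift Tm. The direction and size vary with protein and detergent, so check your protein's response to CHAPS at the compound's concentration.
2. For metal contamination or reactivity, retest repurified material, add EDTA if tolerated, and look for adducts by intact mass.
3. For chelation of a stabilizing metal or cofactor displacement, see whether supplementation restores the Tm.
4. For pH shifts, check the highest concentration and strengthen the buffer.

Match DMSO throughout, and exclude dye interference with protein-free wells and a dye-free melt. Rank destabilizers below stabilizers, but keep any showing saturable binding by SPR, ITC or NMR, since real ligands can favor a less stable conformation.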